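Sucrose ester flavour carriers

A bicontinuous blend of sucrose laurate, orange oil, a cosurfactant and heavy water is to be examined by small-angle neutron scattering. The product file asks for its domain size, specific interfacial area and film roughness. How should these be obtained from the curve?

1. Fit the peak with Teubner–Strey for period d and correlation length ξ. Good Porod fits give low roughness and high area in di-rhamnolipid, isopropyl myristate and alkanediol microemulsions. That is not established for sucrose esters, but their bulky sugar headgroups warrant the same care.

2. Compare Porod S/V with roughly 14φ(1−φ)/d, where φ is oil's share of oil plus water. An excess beyond fit and background uncertainty reveals the same discrepancy.

3. Mark roughness and S/V as apparent to prevent overinterpretation, omitting both if a shoulder spans the tail.

4. Base the file's structural description on d and ξ.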